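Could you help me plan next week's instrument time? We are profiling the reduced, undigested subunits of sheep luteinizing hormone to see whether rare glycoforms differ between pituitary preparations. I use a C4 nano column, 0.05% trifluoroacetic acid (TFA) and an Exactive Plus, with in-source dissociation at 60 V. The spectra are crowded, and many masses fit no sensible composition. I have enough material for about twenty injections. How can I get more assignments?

Some of that crowding is probably TFA bound to the subunits. Look for satellites at n × 113.993/z above the main peaks, for n = 1 to 3 and charge z. Going to 100 V in the source may leave them untouched, whereas gentle collision-cell activation can remove most of them and increase signal severalfold.

Run these conditions in triplicate:

1. Keep your present method as the baseline.
2. Add All Ion Fragmentation (AIF) at 10 eV. This is the priority.
3. Keep AIF and substitute 0.05% difluoroacetic acid for all the TFA, since mixtures still form TFA adducts. Expect earlier elution, possible subunit overlap and satellite offsets of n × 96.002/z.

Follow unadducted signal and adduct ratios for an abundant, an intermediate and a rare form, choosing the strongest charge states afresh each time. Adopt whichever condition gives the most cleanly resolved glycoforms above a fixed threshold in every replicate.

This approach has had little testing across proteins, so check that AIF does not increase losses of sialic acid (291.095 Da) or sulfate. Treat the compositions as tentative.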